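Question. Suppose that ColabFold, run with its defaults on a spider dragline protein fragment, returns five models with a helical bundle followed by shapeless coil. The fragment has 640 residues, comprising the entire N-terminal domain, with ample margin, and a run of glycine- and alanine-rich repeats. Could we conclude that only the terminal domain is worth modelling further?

Model answer. Fragmenting a protein raises fears of a severed domain, but the terminal domain is intact. More telling is that one query joins ordinary sequence to monotonous sequence. A homology search may serve the first and neglect the second, probably through its safeguards against compositional matches, and unaligned stretches tend to be modelled as coil.

The bundle may thus be well supported while the repeats are predicted almost blind, five times over. Dropping them could discard a candidate fold for most of the fragment.

No, then: the coil may come from the default MMseqs2 search. Plot alignment depth by residue, and rerun the search with Jackhmmer on UniRef90, small BFD and MGnify, starting at 50% query coverage and 20% identity. Lower the coverage threshold if it removes the short domain's homologues. If the repeats gain depth and one topology recurs, keep it as a hypothesis, even at a pLDDT near 50, and test it against fibre diffraction or NMR.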